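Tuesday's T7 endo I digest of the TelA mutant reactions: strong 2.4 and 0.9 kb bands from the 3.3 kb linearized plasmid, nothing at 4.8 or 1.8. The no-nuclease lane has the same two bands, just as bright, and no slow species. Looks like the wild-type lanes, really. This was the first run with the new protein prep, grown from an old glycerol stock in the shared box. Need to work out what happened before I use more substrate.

My best bet is that the new prep is wild-type TelA, or contains a lot of it. The 2.4 and 0.9 kb bands add up to 3.3 kb and appear without nuclease, so they look like ordinary hairpin resolution products. With no junction to cut, T7 endo I couldn't have given 4.8 and 1.8 kb.

The possibilities, likeliest first:

1. The glycerol stock is mislabeled or mixed. I'll streak it and sequence the whole gene from four or five colonies, plus plasmid from any leftover expression pellet, watching for double peaks at the mutated codon. If it's wrong, I'll retransform with verified plasmid and purify again.

2. Wild-type protein got in during purification, or I swapped tubes. Carryover fits less well with such bright bands, but becomes the main suspect if the sequence is right and the column has seen wild type. The fix is a new prep with fresh resin and buffers.

3. The substrate or a shared reagent is contaminated with TelA. A reaction without added protein would show the same bands, in which case I'll replace those aliquots.

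Sequencing costs no substrate, so that goes first. If it shows the mutant, I'll run four reactions of about 100 ng each: no protein, wild type, old mutant prep if any remains, and new prep. I'll use one master mix, linearize and skip the nuclease. A slow band with only the old prep puts the fault in the new protein, and intact mass could reveal wild type if the substitution shifts the mass enough. If both mutant preps give 2.4 and 0.9 kb and the blank is clean, I'll check buffer, divalent metal, protein concentration and incubation time against the last good run, since the mutant may complete resolution under some conditions.

Meanwhile, I'll set this prep aside, flag the tube in the shared box and start a fresh transformation today, so I can make my own verified stock.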